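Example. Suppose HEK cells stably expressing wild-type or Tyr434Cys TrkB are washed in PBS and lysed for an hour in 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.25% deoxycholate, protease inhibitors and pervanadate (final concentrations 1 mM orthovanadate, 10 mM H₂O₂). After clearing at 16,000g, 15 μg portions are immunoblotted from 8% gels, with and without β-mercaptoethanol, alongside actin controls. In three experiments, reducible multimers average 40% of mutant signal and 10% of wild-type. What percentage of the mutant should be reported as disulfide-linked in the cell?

A non-reducing blot shows the disulfides present when the sample enters the gel, whenever they formed. It reflects the living cell only if free thiols are blocked before lysis, and this buffer contains no alkylating agent.

Could enough new bonds form to matter? Peroxide at 10 mM can oxidise exposed cysteines within roughly minutes, and pervanadate is itself a thiol oxidant. Cellular catalase may remove some peroxide, but cannot be relied on to protect receptors sitting close together in detergent for an hour. Subtracting the wild-type 10% does not help, because only the mutant has the extra cysteine. Replicates repeat the same exposure, and β-mercaptoethanol breaks old and new disulfides alike.

No cellular percentage can therefore be reported. The 40% describes the lysate, and the true value could be similar or far lower. Repeat with about 20 mM N-ethylmaleimide in both the PBS wash and the lysis buffer, omitting pervanadate and peroxide. The reducible multimer fraction that survives this treatment is the estimate to report.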